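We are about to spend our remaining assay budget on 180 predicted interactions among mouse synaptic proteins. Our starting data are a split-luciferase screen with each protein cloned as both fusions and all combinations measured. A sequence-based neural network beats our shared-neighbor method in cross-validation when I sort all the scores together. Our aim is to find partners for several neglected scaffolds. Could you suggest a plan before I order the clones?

Before ordering, count how many of each model's top 180 pair a protein with itself. Your screen includes homodimers, which are typically far denser than other interactions. A model that favors them can win cross-validation and then confirm beautifully without giving your scaffolds any partners. Evidence on how often neural networks do this is thin, so let your own count decide.

Next, rerun the contest. Strike self-pairs and training pairs from both candidate lists, strike homodimers from the held-out positives, and select 180 afresh. Compare precision and precision-recall area. When ranking partners for an individual scaffold, exclude it from its own row. Call the network the better partner finder only if it remains ahead.

Also check that the winner beats ranking pairs by the product of their training degrees, and inspect poorly connected proteins separately, since your scaffolds may be among them.

Order from the masked list, include positive and random reference pairs, and report positives over interpretable tests. If homodimers interest you too, evaluate them separately against random and degree-ranked self-pairs.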